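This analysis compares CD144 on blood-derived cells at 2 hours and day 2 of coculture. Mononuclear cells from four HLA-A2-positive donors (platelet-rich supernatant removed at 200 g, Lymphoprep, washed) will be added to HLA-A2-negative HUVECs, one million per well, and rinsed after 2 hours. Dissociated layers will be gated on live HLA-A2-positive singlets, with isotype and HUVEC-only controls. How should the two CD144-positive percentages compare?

I start with what survives the rinse, which should be mostly adherent monocytes. Fresh monocytes have essentially no surface CD144, and circulating endothelial cells are too rare to contribute much. Two hours allows little new expression or transfer, whereas two days of close contact allows both.

Flow cytometry works most simply on blood cells already in suspension, with intact epitopes and one cell per event. Here I have to dismantle a junctional layer, and CD144 is sensitive to trypsin, particularly without calcium. Harsh dissociation could erase the signal, while incomplete dissociation could leave monocytes stuck to bright HUVECs. The singlet gate should remove most such pairs, and the same harvest at both times limits the bias. I would use gentle dissociation and confirm that the HUVEC-only control remains strongly CD144-positive.

The gate also assumes that HLA-A2 stays with its owner. Could platelet or monocyte microparticles carry it onto HUVECs, which would then look like converted blood cells? The HUVEC-only control wouldn't reveal that. However, the slow spin, washes and rinse reduce the platelet load, and a HUVEC would need a substantial share of a monocyte's abundant HLA-A2 to enter the bright population. I would expect transfer to give at most a dim shoulder on the large endothelial cells. Gating on clearly bright cells should exclude that, and CD45 would offer an easy confirmation.

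I therefore expect the CD144-positive percentage to be low, near isotype background, at 2 hours and higher on day 2, although I can't predict the size of the rise from this design. I would read it as blood-derived cells acquiring surface CD144, probably at lower intensity than HUVECs. That alone wouldn't establish endothelial differentiation or show whether they made the protein or picked it up from their neighbours.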